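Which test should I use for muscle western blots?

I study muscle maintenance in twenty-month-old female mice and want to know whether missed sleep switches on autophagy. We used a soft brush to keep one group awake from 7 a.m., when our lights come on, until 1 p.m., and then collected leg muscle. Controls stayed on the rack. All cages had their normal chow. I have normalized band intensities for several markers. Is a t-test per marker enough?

What stands out is that you are measuring autophagy, a classic response to fasting, without mentioning food intake or body weight. Six hours of enforced waking can cost a mouse about 5% of its weight even with chow in reach. A t-test cannot tell that deficit from missed sleep.

That figure rests on limited evidence in young males. Results also conflict between labs, with eating ranging from unchanged to more than doubled, so find out what your older females do.

1. Run a pilot with both groups. Weigh each mouse at 1 p.m. on two baseline days and after treatment, and subtract its own baseline mean. Weigh the food, recovering spilled pieces.

2. Should the brushed mice eat extra, equalize intake or empty the hoppers in both groups. Feeding can suppress autophagy. Look at weight regardless, as they could still be in deficit.

3. Should they get lighter, add undisturbed mice without chow from 7 a.m. to 1 p.m. This is the key comparison. Pair-feeding would miss the problem, because the groups may already eat the same amount.

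4. Tune that restriction until the weight losses agree, and record whether the hungry mice actually sleep. House all three groups in home cages with water, and take muscle at 1 p.m. with no refeeding.

5. For a rough food shortfall, regress hourly baseline intake on waking time: intake = a + b × minutes awake. Subtract observed from predicted intake for each deprivation hour and sum.

6. If weight drops, also consider brushed and sleeping groups on a palatable supplement, checking that it stops the loss. Like weight matching, this control is not yet validated.

7. Assay corticosterone. Fasting and handling both raise it, and the design leaves handling stress uncontrolled.

Then test deprived mice directly against both fed and fasted sleepers, correcting for multiple comparisons. Markers that differ from both and persist with supplementation best support a sleep effect. Those that fasting reproduces may reflect energy shortage.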